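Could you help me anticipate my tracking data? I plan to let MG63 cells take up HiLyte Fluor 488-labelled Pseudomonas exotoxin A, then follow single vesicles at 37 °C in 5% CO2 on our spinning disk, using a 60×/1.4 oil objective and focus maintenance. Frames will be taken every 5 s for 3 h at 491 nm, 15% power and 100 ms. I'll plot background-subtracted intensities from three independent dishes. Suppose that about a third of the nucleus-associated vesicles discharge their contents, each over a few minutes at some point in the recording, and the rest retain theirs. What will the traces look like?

You will collect about 2,160 frames, totalling 216 seconds of illumination, so some bleaching is likely. Could that mimic discharge? Bleaching accumulates gradually across all vesicles in the field, and a few minutes contributes only about 2% of the total exposure. It would not abruptly empty one vesicle while sparing its neighbours.

Expect two kinds of trace. About two thirds will stay roughly level or slope gently downward, with some frame-to-frame noise. The remaining third will follow that same baseline, then drop over a few minutes (roughly 25 to 60 frames) to a low plateau near background, each at its own time in the recording.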